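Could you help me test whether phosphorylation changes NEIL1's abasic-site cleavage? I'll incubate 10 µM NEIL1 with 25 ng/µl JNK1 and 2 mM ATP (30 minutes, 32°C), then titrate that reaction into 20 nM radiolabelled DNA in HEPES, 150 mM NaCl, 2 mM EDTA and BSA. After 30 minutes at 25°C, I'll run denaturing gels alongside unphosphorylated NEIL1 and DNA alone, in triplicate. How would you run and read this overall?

Let's first consider what travels with NEIL1. JNK1 is roughly 0.5 µM, so diluting NEIL1 to 100 nM leaves about 5 nM kinase and 20 µM ATP. JNK1 is not a nuclease, and 2 mM EDTA will chelate the diluted magnesium needed for phosphorylation while sparing NEIL1's lyase activity. Interference is therefore unlikely.

Denaturing gels assume that DNA survives sample preparation, but true abasic sites break with heat or alkali. That would matter if background approached the enzymatic signal. With fresh substrate and gentle handling it should stay small, and our DNA-alone lane measures it. We need a genuine abasic site, such as one made with uracil-DNA glycosylase, because NEIL1 cannot cleave the tetrahydrofuran analogue.

We can go ahead, giving unphosphorylated NEIL1 the same 32°C incubation with JNK1 but no ATP, and confirming substantial phosphorylation by Phos-tag gel. We titrate roughly 0.5–200 nM enzyme, quench with cold borohydride to stabilise uncut sites, and add formamide. We then plot background-corrected fraction cleaved, counting both elimination products, and compare curves below their plateaus. A leftward shift means greater activity and a rightward shift means less, while overlap means no detectable effect under these conditions.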